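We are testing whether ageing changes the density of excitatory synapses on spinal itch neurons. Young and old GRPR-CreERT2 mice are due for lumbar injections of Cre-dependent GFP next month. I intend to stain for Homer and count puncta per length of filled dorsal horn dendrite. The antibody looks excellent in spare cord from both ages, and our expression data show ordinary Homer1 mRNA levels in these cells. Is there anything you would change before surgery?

Yes, add Cre-dependent PSD95-tagRFP and count that. Homer is faint or undetectable at many excitatory synapses on GRPR neurons, despite good surrounding staining and normal mRNA. You would undercount, and you cannot assume equal losses at both ages.

1. Combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP in each 300 nl injection.
2. Give tamoxifen four to five days after surgery, and perfuse with 4% formaldehyde around day 18.
3. Stain 60 µm sections for GFP, keeping the red channel free. Image with a 63×/1.4 objective at 0.3–0.5 µm intervals.
4. Working blind to age, count tagRFP puncta in spines and shafts of doubly labelled dendrites, then divide by dendritic length.
5. Add Homer to some sections and score the tagged puncta lacking it to estimate what the antibody misses.

Extra PSD95 can change synapse size and number, and complete labelling is unproven. At each age, verify that most spines contain puncta facing glutamatergic boutons, and compare spine density with GFP-only animals.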